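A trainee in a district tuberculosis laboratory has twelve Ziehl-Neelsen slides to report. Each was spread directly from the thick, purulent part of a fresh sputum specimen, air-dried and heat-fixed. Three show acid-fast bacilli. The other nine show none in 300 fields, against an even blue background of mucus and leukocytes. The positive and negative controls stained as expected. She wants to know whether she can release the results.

Question 1. When does heat fixation leave a negative smear in doubt?

It does with liquid cultures, whose smears readily wash off unless UV-C follows heating and makes the medium's albumin adhesive.

Question 2. Does that concern apply to these nine slides?

No. They were made directly from sputum, and the even layer of mucus and leukocytes shows that the material stayed put.

Question 3. What should she report?

She should grade the three positives and report the others as "no acid-fast bacilli seen," with no additional fixation. As always, negative microscopy does not exclude tuberculosis.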